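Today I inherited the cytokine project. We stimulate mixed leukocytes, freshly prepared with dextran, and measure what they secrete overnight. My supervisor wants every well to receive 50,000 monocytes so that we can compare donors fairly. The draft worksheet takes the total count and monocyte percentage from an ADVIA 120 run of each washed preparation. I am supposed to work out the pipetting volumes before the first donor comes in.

Every volume depends on that monocyte percentage, and it will be inflated. Dextran preparation makes neutrophils give up myeloperoxidase, so the ADVIA's peroxidase channel mistakes some for monocytes. I would seed too few real monocytes, possibly by a different margin for each donor.

I will measure the monocyte fraction by flow cytometry with lineage markers, and take only the total concentration from the analyser, through its unaffected baso channel. The volume per well is then 50,000 divided by the product of that concentration and the flow fraction. I will change the worksheet now.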